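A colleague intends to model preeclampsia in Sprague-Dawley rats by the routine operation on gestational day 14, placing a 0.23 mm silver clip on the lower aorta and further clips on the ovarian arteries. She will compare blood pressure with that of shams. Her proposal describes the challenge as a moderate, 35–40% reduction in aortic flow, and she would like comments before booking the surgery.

Pressure data from this operation come from dams whose uterus and hindquarters both lie below the clip. On placement, aortic flow there drops by about 85%, so the proposal badly understates the challenge.

If she needs only uteroplacental restriction, she should drop the aortic clip and fit 0.10 mm clips to both uterine and both ovarian arteries, which preserves aortic flow and raises pressure comparably. Since she specifies 35–40%, I recommend piloting about 0.43 mm, an experience-based first guess, adjusting it with a flow probe and verifying blood pressure before the main cohort.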